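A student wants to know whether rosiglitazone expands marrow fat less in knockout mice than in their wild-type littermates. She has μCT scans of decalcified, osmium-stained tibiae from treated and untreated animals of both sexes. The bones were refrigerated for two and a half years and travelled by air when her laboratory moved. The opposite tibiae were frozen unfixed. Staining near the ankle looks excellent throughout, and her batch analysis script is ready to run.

**Question 1. Does the excellent staining mean that she can run the script?**

No. In bones handled this way, the proximal cortex may rupture and release marrow while the distal end looks normal. Proximal and total fat then read too low, sometimes by enough to conceal the drug response or a genotype difference. Dividing by marrow volume fails because the emptied space is still counted.

**Question 2. What should she do to obtain trustworthy measurements?**

She records storage time, transport and processing batch for each tibia. Blind to group, she views all cross-sections at a contrast that reveals the decalcified wall, searching especially the proximal shaft for a split with absent or protruding marrow. Neither a thin vascular canal nor weak staining alone qualifies. She labels each bone intact or ruptured before interpolating contours, which could close the gap.

She defines proximal as growth plate to tibia-fibula junction, and distal as everything below. Using one osmium threshold inside the cavity, she calculates fat volume as voxel count × voxel volume, and fat percentage as 100 × fat volume / marrow volume.

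**Question 3. If some bones have ruptured, what can she report?**

She tabulates ruptures by group, sex and handling, since uneven damage can also manufacture a difference. Within each sex, genotype and treatment, she compares ruptured and intact bones region by region, expecting deficits in proximal and total fat only.

Her primary proximal and total results use intact bones, as no correction factor is established. Undamaged distal regions remain eligible if the comparison supports them. She gives regional sample sizes and displays ruptured bones separately. A group without intact bones yields only lower bounds for proximal and total fat, so a null result there cannot exclude an effect.

Adipoq and Fabp4 qPCR on the frozen tibiae offers an independent check, although expression need not mirror volume. Evidence implicating storage or flight is limited, but prompt processing and scanning before shipment are sensible precautions.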